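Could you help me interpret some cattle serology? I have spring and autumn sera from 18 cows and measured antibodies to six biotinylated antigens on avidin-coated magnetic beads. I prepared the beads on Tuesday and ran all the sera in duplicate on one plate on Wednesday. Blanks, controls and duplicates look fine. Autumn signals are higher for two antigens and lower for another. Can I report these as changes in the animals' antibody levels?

Each signal arises when serum antibody binds antigen on a bead and is detected with a fluorescent reagent, so it reflects both the serum and the condition of the antigen. When coupled beads spend weeks in a refrigerator between runs, less stable antigens, particularly biotinylated ones on avidin, can give rising or falling signals. Projects run that way call for single-use bead aliquots frozen at −80°C straight after coupling.

Your spring and autumn sera, however, met the same day-old beads on the same plate. Bead age cannot explain a difference between them, so go ahead with an ordinary paired analysis.

Subtract the blank, confirm that readings lie within each antigen's linear range, and average the duplicates. For each cow and antigen, calculate the log of the autumn-to-spring ratio. Report the geometric mean ratio with its confidence interval, and adjust any paired tests for the six comparisons. You can describe the differences that hold up as changes in antibody binding between the two collections, with no storage correction.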